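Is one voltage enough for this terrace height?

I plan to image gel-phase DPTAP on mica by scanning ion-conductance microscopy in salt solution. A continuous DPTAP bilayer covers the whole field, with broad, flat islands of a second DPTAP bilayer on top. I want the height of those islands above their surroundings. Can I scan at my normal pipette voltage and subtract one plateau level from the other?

**Best answer:** Yes. Heights in this technique can depend on bias when a feature and its surroundings differ in surface charge, as with a lipid patch beside bare mica. Your step runs from DPTAP to DPTAP, so the pipette keeps the same distance from both plateaus and the offset cancels. This kind of DPTAP step is independent of bias and agrees with atomic force microscopy. Scan at your normal voltage, level the image on the lower bilayer, and report the difference between flat areas away from the edge.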